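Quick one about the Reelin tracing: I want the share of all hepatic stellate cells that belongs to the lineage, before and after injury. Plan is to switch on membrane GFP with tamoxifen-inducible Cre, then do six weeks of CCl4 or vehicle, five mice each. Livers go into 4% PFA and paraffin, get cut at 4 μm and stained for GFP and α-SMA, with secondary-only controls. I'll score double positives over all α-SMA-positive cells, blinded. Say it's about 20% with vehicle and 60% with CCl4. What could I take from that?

Let's start with the denominator. α-SMA scoring was developed for fibrotic liver and activated cultures, and it relies on stellate cells having become myofibroblasts. Does our vehicle liver have that property? It doesn't: quiescent stellate cells are essentially α-SMA-negative, so we would mostly count vessel smooth muscle and a few myofibroblasts. After CCl4, we would mostly count activated stellate cells.

That alone could produce the whole effect. If 60% of stellate cells were labelled throughout, activation could take our score from 20% to 60% with no change in lineage share. Secondary-only controls wouldn't reveal it.

Would Desmin distort things too? It misses some stellate cells, increases with activation and stains some vascular and portal cells. But it detects most mouse stellate cells in both states, so with vessel walls and portal tracts excluded, its bias should be much smaller.

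We could say that about 60% of α-SMA-positive cells in fibrotic liver carry the label, but we couldn't claim that the lineage's share tripled, or give its share of all stellate cells. Let's restain spare sections for GFP and Desmin, count double positives over all nucleated Desmin-positive cells, and cross-check with Lrat in situ hybridisation. We can keep α-SMA as a separate activation readout.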